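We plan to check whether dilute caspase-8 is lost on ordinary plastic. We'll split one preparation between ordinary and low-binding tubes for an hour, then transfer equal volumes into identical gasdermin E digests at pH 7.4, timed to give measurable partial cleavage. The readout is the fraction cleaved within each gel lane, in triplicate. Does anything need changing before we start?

Most people would worry about uneven gel loading, but your within-lane fraction cancels that.

A subtler issue is ranking samples under one condition, which shortchanges any whose optimum lies elsewhere. Caspase-8 suffers this beside caspase-3. It cuts their shared gasdermin E site, Asp270, weakly in standard buffer, yet does markedly better at pH 6.5 and seems to bypass caspase-3 in acidified cells. Calling it a poor protease would require testing across the cells' pH range.

That bias needs candidates with different preferences, and yours are the same enzyme from the same preparation. Whatever pH 7.4 costs one sample, it costs the other in proportion. Keep your buffer, run the triplicates, and use whichever tubes preserve more activity.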